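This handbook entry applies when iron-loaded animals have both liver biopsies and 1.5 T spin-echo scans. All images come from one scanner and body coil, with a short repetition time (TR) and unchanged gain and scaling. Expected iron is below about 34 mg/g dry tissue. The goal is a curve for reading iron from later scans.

Image intensity is tissue signal, which iron lowers, multiplied by a scanner factor. Dividing by muscle cancels that factor but imports the muscle's fluctuations. When the factor is already constant, division can cost precision.

1. Take plain mean liver intensity, S, as your measurement. Use about 10 × 10 mm of uniform liver on a central slice, since vessels and artifacts distort the mean.
2. Fit ln(iron) = a + b × S, and predict with exp(a + b × S). Expect a negative slope, because iron darkens liver.
3. Repeat with liver divided by paraspinal muscle, keeping the ratio only if residual scatter falls. Expect a benefit only near TR 1200 ms, and a slight one.
4. Validate by leaving out whole animals, because repeat scans are related. This check matters, since the supporting evidence is thin and limited to minipigs.
5. Scan a phantom regularly to catch drift. Raw units are arbitrary, so changing gain, scaling, coil or scanner voids the curve.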